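Can a difference of degree masquerade as a difference of kind? Stripes of a guidance protein repel some embryonic neurons while others lie scattered as though blind to it. On more concentrated stripes, the second group accumulates. The lower dose probably signals too weakly to stop their migration.

Similarly, drug-treated malaria parasites lose one cytosolic protein to detergent while retaining another, as though it lay in a separate compartment. More drug frees both, though the reason for the difference is unknown. In each case, the dose draws the apparent boundary.

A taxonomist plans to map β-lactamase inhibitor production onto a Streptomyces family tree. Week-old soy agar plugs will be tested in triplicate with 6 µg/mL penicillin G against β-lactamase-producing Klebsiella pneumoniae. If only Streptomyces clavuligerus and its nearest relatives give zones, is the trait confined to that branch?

A single dose suited to one group is sorting all the others, so anything below its threshold will be classed as incapable. The positive branch resembles the repelled neurons and the readily freed protein. Weak producers elsewhere could leave the lawn intact, probably because residual enzyme suffices against little penicillin. The trait would then appear narrower than it is.

The analogies cannot supply the right dose, but for this assay 60 µg/mL is a working choice that can reveal inhibition missed at 6. Large S. clavuligerus zones say nothing about such sensitivity. Test every strain at 0, 6 and 60, with sterile plugs and a confluent lawn at each dose. Map penicillin-dependent zones as candidates, zones without penicillin as unresolved, and complete blanks as "not detected" under the stated conditions.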